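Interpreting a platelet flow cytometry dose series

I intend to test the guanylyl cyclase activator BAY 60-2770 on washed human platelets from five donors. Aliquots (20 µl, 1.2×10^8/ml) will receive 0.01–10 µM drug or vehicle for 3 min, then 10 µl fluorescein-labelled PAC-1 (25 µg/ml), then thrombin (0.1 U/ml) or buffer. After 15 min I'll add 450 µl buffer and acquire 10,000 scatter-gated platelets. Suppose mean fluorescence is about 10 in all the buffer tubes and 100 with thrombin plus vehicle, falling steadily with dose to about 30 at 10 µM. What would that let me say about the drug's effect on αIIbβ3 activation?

I start with what PAC-1 needs. It is a ligand-mimicking IgM developed against activated human platelets, and it relies on intact human αIIbβ3, divalent cations and access to the binding site. Washed human platelets in an ordinary assay buffer meet those needs. Washing also removes plasma fibrinogen, which would compete for binding and clot with thrombin. The antibody is at roughly 8 µg/ml during stimulation, and the tenfold response shows that the system works.

Could nonspecific sticking explain the pattern? The buffer tubes stay at 10 across all doses, which argues against drug fluorescence or a general change in stickiness. Activated platelets might bind a little more antibody nonspecifically, but that would have to account for much of the 90-unit rise, and be drug-sensitive, to overturn the reading. That is implausible for PAC-1 under these conditions. A thrombin tube with eptifibatide or RGDS would define the background directly.

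I also wonder about aggregates, since doublets carry more fluorescence and the drug could reduce their number. These samples are unstirred, lack added fibrinogen, and are diluted about fifteenfold before scatter gating. Even if a fifth of vehicle events were doublets, the mean would rise only about 20%, far short of the more than threefold difference here.

I would conclude that BAY 60-2770 inhibits thrombin-induced αIIbβ3 activation in a concentration-dependent way, without detectably changing resting PAC-1 binding. After subtracting baseline, the response falls from 90 to 20, about 78% inhibition at 10 µM. That applies to 0.1 U/ml thrombin at 15 minutes. It fits cGMP suppressing inside-out signalling, though this experiment does not itself establish that pathway.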